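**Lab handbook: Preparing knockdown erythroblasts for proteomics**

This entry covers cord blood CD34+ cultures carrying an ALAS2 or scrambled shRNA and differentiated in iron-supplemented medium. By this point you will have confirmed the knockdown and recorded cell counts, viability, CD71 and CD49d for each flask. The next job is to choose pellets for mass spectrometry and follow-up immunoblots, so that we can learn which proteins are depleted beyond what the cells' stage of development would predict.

The choice of control pellet matters most, and it must rest on morphology.

1. **Do not match or sort samples by CD71 and CD49d.** Both can fall in heme-deficient, iron-loaded cells that are actually less mature. CD49d is not a classical iron-regulated protein, but one perturbation can still move both markers. Replicates repeat that bias, and counts and viability may look normal.

2. **Stage coded May-Grünwald-Giemsa cytospins.** Tally proerythroblasts and basophilic, polychromatic and orthochromatic forms to establish which culture is behind. Rely on size and nuclear condensation, because a shortage of heme changes cytoplasmic color.

3. **Assess iron with and without the supplement.** Use Prussian blue and a labile iron probe, since steady transferrin receptor mRNA cannot exclude loading. A ring sideroblast has at least five granules around at least one-third of the nucleus.

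4. **Differentiate a knockdown flask with 1 mM 5-aminolevulinic acid and restage it.** This bypasses ALAS2. Gains in heme and mature forms, with fewer rings, tie the lag to heme deficiency. Heme or globin alone cannot give the stage, because the defect lowers them regardless.

5. **Bank scrambled pellets on several earlier days, each with a slide.** If the knockdown lags, submit a control that is no more mature than it by morphology. A protein still depleted against that pellet is unlikely to be low through delay alone.

6. **Include an earlier control in the immunoblots too.** Controlling stage in one assay does not control it in another.

7. **Record any conflict between slides and flow.** Readers need to know why you chose that control. Claim impaired maturation only if the slides support it, and a slower rate only with a time course.

Evidence for the marker reversal is limited, iron is an unproven cause, and no correction factor exists. Morphology is also imperfect, so keep the rescue flask in each new model.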